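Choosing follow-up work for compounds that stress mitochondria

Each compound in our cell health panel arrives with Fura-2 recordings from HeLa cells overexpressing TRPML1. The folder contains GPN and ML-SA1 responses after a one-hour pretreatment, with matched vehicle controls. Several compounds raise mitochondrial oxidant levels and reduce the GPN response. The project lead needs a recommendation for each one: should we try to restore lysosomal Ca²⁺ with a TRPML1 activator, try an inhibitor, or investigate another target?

A hasty recommendation would treat low GPN signals as evidence of weak TRPML1 output and propose an activator, which could drain the store further. Oxidants can hold the channel active, lowering stored Ca²⁺ while raising the ML-SA1 peak, even in this overexpressing line.

1. Audit the recordings. Require separate sister coverslips for the probes, Ca²⁺-free solution with 1 mM EGTA, and a submaximal agonist dose. Saturation can hide the increase on which the decision rests.
2. Calculate (treated peak − its baseline)/(vehicle peak − its baseline) for each probe. Both are needed because GPN approximates content, while agonist-driven release scales with channel number × open probability × driving force. In principle, tripled opening at half the driving force gives 1.5 times the release.
3. Send compounds with GPN below one and ML-SA1 above one to inhibitor testing. This pattern suggests continuous leak through sensitized channels.
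4. Hold compounds with both ratios below one for electrophysiology, since severe depletion can mask sensitization. Where only ML-SA1 falls, investigate channel inhibition or loss before considering an activator.
5. Patch whole endolysosomes, because the pipette removes differences in luminal content. Sensitization should raise basal current in this line and agonist-evoked current at native expression.
6. Test oxidant dependence with 5 mM N-acetylcysteine and with zebrafish TRPML1.1, which responds to agonist but not oxidants. Either should largely eliminate the extra basal current. Their use with Fura-2 peaks is less established.
7. Titrate the inhibitor against current, allowing for 50 μM ML-SI3. Oxidant-activated channels may resist the usual dose, making a rescue attempt falsely negative.
8. Examine lysosomal pH and acute compound effects, which could offer other explanations. Unchanged LysoTracker staining does not exclude small shifts.

Mark the recommendation as provisional until rescue is tested. These recordings do not measure luminal Ca²⁺, and part of the GPN signal may come from the ER.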